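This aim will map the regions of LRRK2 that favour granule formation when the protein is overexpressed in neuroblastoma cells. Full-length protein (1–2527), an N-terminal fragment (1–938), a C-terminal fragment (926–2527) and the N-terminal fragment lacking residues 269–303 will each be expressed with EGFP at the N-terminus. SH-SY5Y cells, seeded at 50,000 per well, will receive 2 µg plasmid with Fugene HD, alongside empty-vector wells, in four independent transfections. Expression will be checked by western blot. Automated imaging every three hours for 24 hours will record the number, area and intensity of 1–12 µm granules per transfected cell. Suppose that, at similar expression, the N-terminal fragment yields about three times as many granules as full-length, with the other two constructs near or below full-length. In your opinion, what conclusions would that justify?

The imaging responds to local concentrations of EGFP bright enough to be segmented as 1–12 µm objects. The first question is therefore whether the tag could create the pattern. EGFP dimerises weakly and can assist clustering of a protein that already associates with itself. However, every construct carries the same tag at the same end, and the full-length, N-terminal and deletion constructs share the same fusion junction. If LRRK2 sequence contributed nothing, these should behave similarly, or vary mainly with size and abundance. Instead, removing just 35 residues abolishes a threefold excess while barely changing size. The tag may raise the overall level of granules, but it is an unlikely explanation for that contrast.

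Abundance could also mimic a sequence effect, since smaller constructs often express better and granule formation depends steeply on concentration. Similar expression largely answers this. A blot averages over cells, so a fragment concentrated in fewer, brighter cells remains possible, but the closely matched deletion construct makes this unlikely, and the existing images allow comparison at equal cellular fluorescence.

Finally, counts could mislead if full-length protein formed a few large bodies while the fragment formed many small ones. The recorded areas and intensities would expose this directly, and nothing in the stated result suggests it.

The result would justify concluding that residues 1–938 are sufficient to favour granule formation by overexpressed, tagged LRRK2 in SH-SY5Y cells, and that residues 269–303 are needed for the fragment's enhanced activity. The C-terminal portion has no comparable tendency alone, and the lower full-length count is consistent with it restraining the N-terminus. The data would not establish that 269–303 is sufficient by itself, that it is required in the full-length protein, or whether the granules are liquid condensates or solid aggregates. Within those limits, the mapping stands.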